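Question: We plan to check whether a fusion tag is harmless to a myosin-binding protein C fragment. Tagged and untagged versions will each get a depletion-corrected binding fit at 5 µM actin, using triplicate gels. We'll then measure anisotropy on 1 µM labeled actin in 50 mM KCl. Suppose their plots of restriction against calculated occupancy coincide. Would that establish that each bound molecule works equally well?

Best answer: Both plots rely on predictions made outside the conditions of the original fits. It is tempting to assume that similar samples share any prediction error, so that it cancels. But apparent constants can hold for one sample and fail for its close relative, hiding a difference as easily as creating one.

Fragments of this protein can behave that way: on going from 5 to 1 µM actin, one binds about half the expected amount and another binds as expected. The observation is narrow and unexplained, and your tag may make no difference. Still, if the tagged version bound less than calculated but restricted more per molecule, the plots could coincide and you would wrongly pass it.

To establish equivalence, measure how much of each version is bound under the spectroscopy conditions. Your depletion correction should stay, but it doesn't provide that information. Cosediment both at 1 µM actin in 200 µl, copying the label, buffer, temperature and any phalloidin, across the complete titration. Then redraw both plots with measured occupancy and see whether they still coincide.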